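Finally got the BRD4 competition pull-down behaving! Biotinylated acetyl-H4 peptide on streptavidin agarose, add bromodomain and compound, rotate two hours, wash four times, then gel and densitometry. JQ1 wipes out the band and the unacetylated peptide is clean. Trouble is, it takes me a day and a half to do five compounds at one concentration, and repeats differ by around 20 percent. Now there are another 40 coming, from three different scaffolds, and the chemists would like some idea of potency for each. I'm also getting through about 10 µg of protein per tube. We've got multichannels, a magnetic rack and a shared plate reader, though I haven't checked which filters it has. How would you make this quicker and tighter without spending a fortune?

I'd move to a fluorescence polarisation competition assay in 384-well plates and keep the pull-down for confirming the best compound or two from each scaffold. With no washes or gels, you can get all 40 dose-response curves in a day or two once it's set up. First check that the reader has polarisers and filters for your dye, around 485 nm excitation and 530 nm emission for fluorescein.

Buy a fluorescent JQ1-type tracer, since acetyl-H4 peptides bind only in the micromolar range and would use much more protein. Start with 5 to 10 nM tracer in 20 µL in black, low-volume, non-binding plates, using 50 mM HEPES pH 7.5, 150 mM NaCl and 0.01 percent Tween-20. Titrate the bromodomain and choose a concentration giving 50 to 80 percent binding. At 100 nM, one pull-down tube's worth of protein covers over 100 wells.

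Run ten-point, threefold dilutions from 100 µM in duplicate, diluting in DMSO first and keeping it at 0.5 percent or less throughout, because DMSO itself binds bromodomains. Spin the plate and read at 30 and 60 minutes to confirm equilibrium. That's about three plates, each with a JQ1 curve, tracer-only wells and no-inhibitor wells. Aim for a Z′ above 0.5 before committing the compounds, and check total intensity, as a fluorescent or quenching scaffold can make a whole series look misleadingly good or bad. IC50s approaching the protein concentration won't rank reliably.

If the reader lacks polarisers but does TR-FRET, your biotinylated peptide will work with labelled streptavidin and a donor antibody against the protein's tag, at a higher cost per well. With absorbance only, capture the peptide on streptavidin plates and detect bound protein with an anti-tag HRP antibody, keeping washes brief and consistent. Magnetic beads would speed up your confirmatory pull-downs, but gels would still be the bottleneck for 40 curves.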